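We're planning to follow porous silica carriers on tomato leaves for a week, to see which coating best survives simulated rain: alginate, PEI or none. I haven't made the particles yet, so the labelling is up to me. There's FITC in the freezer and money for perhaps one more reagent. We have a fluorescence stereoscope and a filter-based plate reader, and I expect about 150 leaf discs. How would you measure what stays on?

I'd spend the money on rhodamine B isothiocyanate (RITC), build it into the silica, and measure retention by dissolving the particles off leaf discs and reading the extract. FITC bleaches in daylight, responds to local pH and can be strongly dimmed by PEI, so coating differences could masquerade as wash-off. First check that your reader has filters near 540 nm excitation and 580 nm emission.

1. React about 5 mg RITC with 20 µL APTES in dry ethanol overnight in the dark, then add it with roughly 5 mL TEOS during synthesis. Remove any template by solvent extraction, since calcination destroys the dye.
2. Wash until the supernatant is nonfluorescent, then split the batch for coating. Check for dye leakage over a week in your rain water.
3. Put 10 µL at 1 mg/mL on marked spots and let them dry. Later, punch out each whole spot so that the starting dose is known.
4. Apply a fixed rainfall, say 10 mm per event, checked with collection cups. Three coatings, rain or no rain, four sampling times and five plants per group use 120 discs, leaving 30 for blanks and standards. Take the first samples before any rain.
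5. Photograph discs at fixed stereoscope settings to see where the deposits sit.
6. Shake each in 0.5 mL of 0.1 M NaOH overnight in the dark. Spin, buffer to a common pH near neutral and read in black plates.
7. Calculate the percentage retained using standards of each formulation processed identically with blank leaf discs. The unrained plants reveal losses from fading.

Pilot a few spiked discs first, confirming good recovery and that 5% of the dose is detectable above leaf background.

If you have no APTES, buy that instead, because either dye needs it for anchoring. FITC is workable with extracts read at pH 9, shaded plants and those unrained controls, though PEI deposits may look faint under the stereoscope even when plenty remains. If leaf background overwhelms the extract signal, try a shorter extraction to release less pigment.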